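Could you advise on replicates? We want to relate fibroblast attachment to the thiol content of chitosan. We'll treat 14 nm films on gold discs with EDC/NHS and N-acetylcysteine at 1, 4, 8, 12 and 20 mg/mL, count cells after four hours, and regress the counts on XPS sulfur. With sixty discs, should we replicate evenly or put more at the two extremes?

The allocation depends on your horizontal axis, which uses a bulk signal to stand for one modified component. If something else takes up the reagent, that signal runs high. When virus-like particles are labelled with dye, for instance, contaminating vesicles can capture most of it, and a bright preparation says little about the intended particles.

Your competitor for reagent is the gold. Thiol bound there would exaggerate grafting at the upper end, just where points pull hardest on a regression. You could report a response to thiolated chitosan from cells sitting partly on thiol-covered metal.

That is because excess thiol appears to displace these thin films, so a sharp gain in sulfur may reflect coating loss. Spend the first discs finding the intact range. Compare ellipsometric thickness with buffer-only controls, quantify Au 4f, and fit S 2p. Drop concentrations with film loss or a 162 eV gold thiolate peak. Even 8 mg/mL is suspect, since films thin and gold rises before that peak emerges. Then spread the remaining discs evenly over concentrations that pass, adding lower ones if needed, and regress on the 164 eV sulfur alone.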